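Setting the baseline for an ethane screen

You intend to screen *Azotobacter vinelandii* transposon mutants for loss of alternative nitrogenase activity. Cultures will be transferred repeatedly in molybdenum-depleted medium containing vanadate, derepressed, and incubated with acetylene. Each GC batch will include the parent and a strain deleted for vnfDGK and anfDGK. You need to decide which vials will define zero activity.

The double deletion strain still carries NifDK and will be starved of Mo with vanadate present. Expect it to match its parent in both ethylene and ethane, so ethane alone cannot score Vnf or Anf function.

Before screening, assay both strains in your medium with and without 1 µM Mo, including cell-free vials. Accept the depleted deletion strain as zero only if it reads at background while the parent is active. If it is active, set zero with cell-free vials and require other evidence before scoring any clone as having working Vnf or Anf proteins.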